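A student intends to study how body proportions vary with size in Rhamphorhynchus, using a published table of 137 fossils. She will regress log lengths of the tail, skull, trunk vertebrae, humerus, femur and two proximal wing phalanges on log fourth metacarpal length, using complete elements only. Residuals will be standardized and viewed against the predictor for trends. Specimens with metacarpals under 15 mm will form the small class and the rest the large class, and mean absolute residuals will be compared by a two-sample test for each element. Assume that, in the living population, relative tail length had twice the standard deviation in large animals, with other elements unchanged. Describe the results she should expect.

A log–log regression absorbs average changes in proportion into its slope, so each residual measures an individual's proportional departure from the length expected for its size. Standardizing puts elements on a common scale without erasing differences in spread between size classes. For roughly normal scatter, the mean absolute residual is about 0.8 times the standard deviation, so comparing these means compares variability.

Could measurement error, which is proportionally greater in small fossils, conceal the difference? It would have to rival the biological scatter. As a rough estimate, an error of 0.2 mm on a 12 mm metacarpal is under 2%, and it matters even less on a tail. Against plausible individual variation of 5–10%, and with incomplete elements excluded, this would only slightly dilute a doubling.

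She should therefore expect the tail residuals to remain centred on zero but fan out at larger metacarpal lengths. Their mean absolute value should be close to twice as high in the large class. Although only some of the 137 fossils will have complete tails, even 15 small and 30 large specimens would give a t statistic of roughly 3, so a significant result is likely.

The skull, trunk, humerus, femur and both wing phalanges should show bands of fairly even width, with no class difference beyond an occasional chance result. The tail should stand out as the element that becomes more variable in large animals.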